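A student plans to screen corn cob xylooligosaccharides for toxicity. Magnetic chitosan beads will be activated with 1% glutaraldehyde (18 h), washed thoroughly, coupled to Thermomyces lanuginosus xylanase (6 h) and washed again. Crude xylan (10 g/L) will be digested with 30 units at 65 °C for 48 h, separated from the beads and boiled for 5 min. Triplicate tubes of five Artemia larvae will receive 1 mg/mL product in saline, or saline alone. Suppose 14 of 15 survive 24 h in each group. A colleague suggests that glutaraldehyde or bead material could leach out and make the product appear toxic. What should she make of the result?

Leaching is chemically possible. Two days at 65 °C could release some glutaraldehyde-derived material, chitosan or iron oxide, and five minutes of boiling would not reliably remove it. However, the beads are washed at two stages, remaining aldehydes can react with amino groups on the chitosan and enzyme, and the digest is diluted roughly tenfold or more to reach 1 mg/mL. More decisively, the proposed artefact would cause extra deaths, and there are none to explain: one larva died in each group. For leachate to conceal a toxic product, it would have to neutralise that product or protect the larvae, which is implausible for trace contaminants.

The other question is whether the larvae received enough oligosaccharide for the result to mean anything. A crude xylan digest can also contain undigested polymer, xylose, salts and lignin-derived material, so 1 mg/mL of product may contain less than 1 mg/mL of xylooligosaccharides. This would matter for a claim about a purified compound, but it does not undermine a screen of the preparation as made. The 93% control survival also shows that the larvae were healthy enough for substantial lethality to stand out, since a concentration killing half would have left only about seven alive.

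She should take the result at face value: the preparation caused no detectable acute lethality in Artemia at 1 mg/mL over 24 h, and its LC50 under these conditions is very likely above that concentration. That conclusion covers the product together with anything that leached into it. A bead-only blank would have helped to assign blame had excess deaths occurred, but it is not needed to interpret this negative preliminary screen.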